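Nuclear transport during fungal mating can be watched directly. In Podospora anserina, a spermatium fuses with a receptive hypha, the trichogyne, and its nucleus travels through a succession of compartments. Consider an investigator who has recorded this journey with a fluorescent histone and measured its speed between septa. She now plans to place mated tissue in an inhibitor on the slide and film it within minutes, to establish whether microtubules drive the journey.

An inhibitor tests a structure's role only if it removes that structure in time. Nocodazole at about 50 µM is customary for budding yeast, but Podospora bundles withstand as much as 175 µM. Immediate, nearly complete disassembly requires approximately 350 µM, for reasons that remain unknown. Underdosing can therefore make microtubule-driven transport appear independent of microtubules.

The investigator begins with a 33 mM solution in DMSO, of which 10.5 µL per mL of final medium supplies the top dose. She exposes trichogynes containing fluorescent tubulin to approximately twofold steps between 30 and 350 µM, preserving her intended mounting method and delay. The lowest concentration that abolishes bundles becomes the working dose. She then films nuclei and microtubules together, alongside solvent-matched controls. Reversal on washout helps distinguish specific arrest from poisoning.

These concentrations derive from limited work with tagged tubulin, and laboratories have not obtained uniform results. Readers should verify bundle loss in their own material. Other species, longer exposures and growth assays may need much less drug and require separate calibration.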